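A system already supplied with a substance can conceal how much that substance matters. In cultured cells, blocking the enzyme sphingosine kinase 1 may accomplish little at selective drug doses, possibly because the serum in the medium provides the enzyme's lipid product anyway. If so, lipid-depleted serum might expose the effect.

Similarly, nitric oxide shifts the voltage of isolated snail neurons but scarcely affects them in intact tissue, which makes its own, probably enough to saturate them. When that production is inhibited, the same dose works again.

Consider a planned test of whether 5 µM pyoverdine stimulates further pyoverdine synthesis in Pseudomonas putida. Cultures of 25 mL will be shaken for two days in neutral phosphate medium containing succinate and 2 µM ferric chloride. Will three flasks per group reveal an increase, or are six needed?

Here too the control has its own supply, which would mask an addition: like the snail tissue, these iron-limited cells make the test substance. Added pyoverdine also happens to deliver iron, lowering output, so six flasks would merely measure an apparent inhibition more precisely.

Settle the iron source before the sample size. Whereas 2 µM ferric chloride induces synthesis, fresh ferrous sulfate at that concentration can repress it for two aerated days without a chelator. Dispense the pyoverdine, then promptly add 2 mL per litre of newly made, filtered 1 mM ferrous sulfate. Pilot both salts in triplicate, confirm that ferrous controls grow with negligible pigment, and choose replication from the variance of the ferrous cultures.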